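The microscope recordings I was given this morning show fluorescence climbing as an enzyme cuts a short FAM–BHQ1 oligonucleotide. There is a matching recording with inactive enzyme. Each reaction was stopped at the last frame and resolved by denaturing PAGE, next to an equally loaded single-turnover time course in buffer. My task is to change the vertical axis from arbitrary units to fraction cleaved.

Everything will hang on the gel endpoint, so I must weight its bands properly. Strong quenching under the microscope is no guide. Once electrophoresed, intact probe can be over half as fluorescent as equimolar product, probably because BHQ1 gets modified. Using a solution or distance-based factor could drag my whole curve down severalfold. Since support for any particular gel value is thin, I will extract mine from the buffer series.

Assuming first-order behavior, I will fit the background-corrected bands jointly, sharing k. Product follows Pmax × (1 − exp(−kt)), and substrate follows C + (S0 − C) × exp(−kt), falling from S0 to a plateau C. Signal gained over signal lost gives the brightness factor, f = Pmax/(S0 − C). With product P and substrate S, the total P + f × S should hold level through the series.

Then I will compute P/(P + f × S) for the recorded reaction, subtract the inactive recording from the active one, and scale the difference so its last frame equals that fraction.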